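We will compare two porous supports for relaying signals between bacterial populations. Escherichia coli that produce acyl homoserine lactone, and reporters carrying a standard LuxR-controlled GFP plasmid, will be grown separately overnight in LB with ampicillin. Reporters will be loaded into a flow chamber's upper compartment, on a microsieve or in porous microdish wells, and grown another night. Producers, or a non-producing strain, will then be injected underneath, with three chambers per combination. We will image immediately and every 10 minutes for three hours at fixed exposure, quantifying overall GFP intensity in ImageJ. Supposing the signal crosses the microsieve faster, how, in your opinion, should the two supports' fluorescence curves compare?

If the signal crosses the microsieve faster, its reporters should reach the LuxR activation threshold sooner. With producers underneath, the microsieve curve should therefore leave baseline earlier and probably climb more steeply at first. Both supports will show a lag, roughly tens of minutes, while GFP is made and matures.

Could growth alone imitate this, given that uninduced reporters make a little GFP? It would have to raise fluorescence about as much as induction does, and do so only above producers. After a night on the support, the reporters are already dense and should multiply a few-fold at most in three hours, whereas LuxR induction typically raises expression by roughly tenfold to a hundredfold. The non-producer chambers also share that growth, so they show its contribution on each support directly.

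The expectation holds. Relative to their starting intensities, the controls should stay flat or drift gently upward, while the microsieve curve rises first and the microdish curve follows, possibly narrowing the gap as the reporters become fully induced.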